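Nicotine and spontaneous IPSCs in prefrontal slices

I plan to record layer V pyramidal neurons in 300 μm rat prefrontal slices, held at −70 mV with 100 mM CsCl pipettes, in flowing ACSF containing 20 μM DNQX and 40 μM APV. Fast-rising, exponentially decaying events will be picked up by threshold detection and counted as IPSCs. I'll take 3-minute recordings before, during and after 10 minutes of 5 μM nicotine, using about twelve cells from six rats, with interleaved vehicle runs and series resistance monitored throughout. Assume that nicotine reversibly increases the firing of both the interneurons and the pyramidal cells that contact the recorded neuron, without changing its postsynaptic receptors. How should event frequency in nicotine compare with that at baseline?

With 100 mM CsCl in the pipette, the chloride reversal potential lies roughly 5–10 mV below zero. At −70 mV there is therefore about 60 mV of driving force, and GABA-A currents will appear as sizeable inward events. No tetrodotoxin is present, so the record includes both miniature events and those triggered by interneuron spikes. More interneuron firing means more spike-driven GABA release onto the recorded cell.

Excitatory currents would also be inward, and the pyramidal cells are firing more too, so could EPSCs be counted as IPSCs? For that to matter, an appreciable number would have to survive the blockers and cross the detection threshold. DNQX at 20 μM essentially eliminates AMPA-mediated spontaneous events. NMDA currents are suppressed by 40 μM APV and by the magnesium in normal ACSF at −70 mV, and they are too slow to resemble the events being selected. The same blockade prevents the extra pyramidal firing from recruiting interneurons through fast glutamatergic synapses.

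Noise is also an unlikely source of many counts. IPSCs under these conditions are typically tens of picoamperes, against a few picoamperes of noise, and random fluctuations seldom have a fast rise followed by an exponential decay. The interleaved vehicle runs and series resistance monitoring will reveal any drift in detection over time.

The change in counted events will therefore reflect the interneurons. Its size will vary between cells according to their inputs, and it may fade somewhat during the 10 minutes as nicotinic receptors desensitise. Mean amplitude may also rise despite unchanged postsynaptic receptors, because spike-driven events tend to be larger than miniatures.

Event frequency should be higher in nicotine than at baseline, reflecting a real increase in IPSCs, and should return towards baseline on washout while staying roughly steady in the vehicle runs.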